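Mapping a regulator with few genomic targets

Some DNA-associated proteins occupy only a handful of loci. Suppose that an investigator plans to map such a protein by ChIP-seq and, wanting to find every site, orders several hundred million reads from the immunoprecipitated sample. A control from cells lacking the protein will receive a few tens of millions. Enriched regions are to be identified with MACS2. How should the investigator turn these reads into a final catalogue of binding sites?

A single call on all the reads should be checked before it is accepted, because extra depth can cost true peaks. With NLRC5 in mouse T cells and a much shallower control, MACS2 2.0.10 defaults return roughly half as many peaks from more than 300 million reads as from random subsets. Scaling to the control may be responsible, or absolute depth may be. For other proteins and software versions, the following comparison shows whether the risk applies.

First, generate five random subsets, starting with 30 million reads each. Second, analyse these and the intact library with one control and the same defaults (q = 0.05). Third, match the intervals by position to find peaks that recur among subsets but are absent from the intact library's call. Fourth, verify them with a biological replicate or with ChIP-qPCR against the knockout, since subsets reproduce the artifacts of their source.

Where verified sites are missing from the full call, the catalogue is built from the subsets. Where the full call includes every recurring peak, it is retained.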